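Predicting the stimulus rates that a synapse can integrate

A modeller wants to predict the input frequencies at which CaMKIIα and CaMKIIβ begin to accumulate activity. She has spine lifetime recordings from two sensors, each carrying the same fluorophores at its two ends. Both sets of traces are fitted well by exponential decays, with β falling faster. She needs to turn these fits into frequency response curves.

The usual approach assigns each fitted decay time τ to its isoform, which assumes that neither sensor's tags disturb assembly. Yet a design harmless to α can leave β partly unassembled.

Let a fraction f of the response come from assembled subunits, sustained by neighbour phosphorylation, with decay time τ₁. Let the remainder decay with a shorter time τ₂. Approximately,

S(t) = A[f exp(−t/τ₁) + (1 − f) exp(−t/τ₂)].

Normalization removes A but leaves f. The area under the normalized curve gives an effective τ = fτ₁ + (1 − f)τ₂. Accumulation becomes appreciable near frequency 1/τ. Since losing autophosphorylation shortens α decay about tenfold, low f could inflate that frequency severalfold.

Assembly must therefore be measured independently. Separate cleared lysates by fluorescence-detection size-exclusion chromatography on Superose 6, alongside singly tagged references. Compare holoenzyme and later peak areas, excluding cleavage by denaturing gel. Do not substitute that fraction for f, because the neuronal effect is inferred and endogenous subunits may restore some assembly. Instead, revise linkers or add untagged subunits, confirm assembly, and record again. Use the new τ after checking that removing the autophosphorylation site shortens it.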